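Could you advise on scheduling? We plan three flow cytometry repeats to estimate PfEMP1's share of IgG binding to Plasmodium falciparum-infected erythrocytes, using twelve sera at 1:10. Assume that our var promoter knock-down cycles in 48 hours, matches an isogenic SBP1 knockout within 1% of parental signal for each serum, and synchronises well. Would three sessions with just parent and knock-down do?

The thing I look at first is whether a repressed gene is standing in for an absent one, because repression often has a floor. Bacterial T7 promoter circuits, for example, go on expressing under saturating repressor.

For that to distort your estimate, the knock-down must display enough PfEMP1 to bind appreciable IgG. Such lines often appear to, which inflates the share assigned to other antigens. But yours reads the same as cells lacking SBP1, which cannot deliver PfEMP1 to the surface, and does so with the very sera you will use. There is no meaningful gap to correct.

Book the three sessions, two days apart if the cultures stay synchronous. Stain stage-matched pigmented trophozoites of both lines together, subtract your usual uninfected-cell and naive-serum backgrounds, and report the fractional drop from parent to knock-down as the PfEMP1 share.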